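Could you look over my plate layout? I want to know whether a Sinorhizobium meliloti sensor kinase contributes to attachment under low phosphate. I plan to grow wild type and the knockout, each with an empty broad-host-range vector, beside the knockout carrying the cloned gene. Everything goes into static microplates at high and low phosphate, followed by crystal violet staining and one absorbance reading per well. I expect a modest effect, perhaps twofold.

Add wild type and knockout without any plasmid, at both phosphate levels. In static Shewanella algae cultures, an empty vector raises baseline biofilm enough to hide a roughly twofold response in whole-well readings. Whether your vector does this in Sinorhizobium is unsettled, so assume neither outcome. Two extra strains are cheap, and equal totals from the vector pair alone would be unsafe grounds for dismissing your kinase.

Grow all five strains together in strip plates. After staining and rinsing, photograph the bottoms and the air–liquid rings separately. Only then dissolve the dye and read it, because that step pools both regions. The pictures can suggest a missed difference, though they cannot size it.

Next, compare the two pairs. If the vector changes neither baseline nor response, use the totals as planned. If the knockout's defect shows only without plasmid, report the phenotype from that pair and treat complementation as still unresolved. For this first run, lay out ten conditions: five strains at each phosphate level.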